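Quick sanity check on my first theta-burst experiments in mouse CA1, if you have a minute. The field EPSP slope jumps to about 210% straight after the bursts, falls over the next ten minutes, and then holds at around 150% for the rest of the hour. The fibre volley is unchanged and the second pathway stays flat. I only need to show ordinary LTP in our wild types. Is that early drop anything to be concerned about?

No, that's what normal theta-burst LTP looks like. The early peak is post-tetanic and short-term potentiation, which fade over the first ten minutes or so and leave the lasting component. A plateau at 150% is healthy, and the unchanged fibre volley and flat second pathway show that it's input-specific and not due to drift or recruiting more axons.

Keep the protocol as it is. Report the mean slope at 50 to 60 minutes relative to a stable 20-minute baseline, compare it with the control pathway, and plot the whole time course, including the peak. Around eight to ten slices from five or so mice is typical, with slices averaged per animal or nested within animal in the analysis.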